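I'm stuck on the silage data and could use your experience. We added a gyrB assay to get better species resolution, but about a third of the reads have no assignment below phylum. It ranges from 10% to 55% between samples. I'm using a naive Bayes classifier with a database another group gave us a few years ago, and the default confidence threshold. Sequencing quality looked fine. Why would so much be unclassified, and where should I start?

My first suspect is the database, followed closely by co-amplification of parE. Naive Bayes classifiers stop at high ranks when they lack close references, and gyrB diverges much faster than 16S. The 10% to 55% range probably follows the abundance of a few poorly handled organisms.

Start with the 20 to 50 most abundant unassigned variants, including those from your worst samples. Search them against NCBI with blastn and blastx, and use the hits to separate these causes:

1. Good gyrB hits to organisms missing from your database mean poor coverage. Rebuild from RefSeq or GTDB genomes, covering silage lactobacilli, Weissella, Leuconostoc, Pediococcus, enterobacteria, clostridia, bacilli and acetic acid bacteria. Extract your amplicon region and retrain.
2. Hits to parE, or topoisomerase IV subunit B, mean the primers amplify the paralogue, which is common in Firmicutes. Add labelled parE references and sum both genes for each species' abundance, since parE can supply most reads from organisms such as Leuconostoc. The balance depends on species and primers, so check the sums against 16S or a mock of silage organisms. Annotations sometimes confuse the genes, so check doubtful hits against a complete genome.
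3. Close gyrB hits to species already in your database suggest a training or labelling problem. Check read orientation, primer removal and the training region. Lactobacillus was split in 2020, and mixed old and new names can create conflicts.
4. Plant, fungal or unrelated hits mean off-target amplification. Filter these by length and translated similarity, and try a higher annealing temperature next time.

Leave the confidence threshold alone for now, since lowering it mainly buys doubtful names. Test the rebuilt classifier on a mock community or known sequences left out of training.

If variants are true gyrB but have no close relatives, place them in a reference tree and report them at genus or family level. You can also use 16S for overall composition and gyrB within well-covered groups. Whatever you do, keep unassigned bacterial gyrB and parE in your totals, because dropping such a variable fraction would distort comparisons. Diversity analyses on the cleaned variants can go ahead without names, but keep the genes separate there, as one strain can yield a variant of each.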